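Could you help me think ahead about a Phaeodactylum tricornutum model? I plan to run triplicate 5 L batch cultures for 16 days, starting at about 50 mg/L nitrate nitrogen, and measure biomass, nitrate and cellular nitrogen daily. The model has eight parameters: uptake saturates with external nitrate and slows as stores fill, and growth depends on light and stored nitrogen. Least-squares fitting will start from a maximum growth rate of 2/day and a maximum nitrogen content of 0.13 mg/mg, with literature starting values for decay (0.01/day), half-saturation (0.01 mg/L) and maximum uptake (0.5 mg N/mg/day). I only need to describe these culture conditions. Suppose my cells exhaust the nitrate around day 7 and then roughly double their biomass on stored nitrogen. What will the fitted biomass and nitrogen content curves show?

Your literature values come from cultures with different light, temperature and perhaps strain, so I wouldn't assume their errors cancel. But they are only starting values, and the fit is calibrated against the very cultures you want to describe.

Even if they barely moved, the effects would be small. A half-saturation constant ten times higher would still be only 0.1 mg/L against your initial 50, affecting just the final hours of uptake. Decay at 0.01/day removes roughly 15% over 16 days, and a modest error in that is largely absorbed by fitted growth. Maximum uptake matters more early on, but the nitrate data constrain it, and filling stores limit its influence. These parameters may be poorly determined individually while the curves remain well determined.

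The other possible mismatch is that nitrate lost from the medium might not all appear in cells, because of excretion or wall growth. Losses would need to be a sizeable fraction of the supply to alter the picture, which is unlikely in a well-mixed culture, and your daily measurements will show the balance.

I expect the model to follow your data well. Biomass will rise through day 7, continue to roughly double after nitrate disappears, and level off. Nitrogen content will stay high while nitrate lasts, then fall to about half as a nearly fixed nitrogen pool is diluted by growth. For illustration, 0.10 mg/mg at exhaustion implies roughly 0.5 g/L biomass, ending near 1 g/L at 0.05 mg/mg.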